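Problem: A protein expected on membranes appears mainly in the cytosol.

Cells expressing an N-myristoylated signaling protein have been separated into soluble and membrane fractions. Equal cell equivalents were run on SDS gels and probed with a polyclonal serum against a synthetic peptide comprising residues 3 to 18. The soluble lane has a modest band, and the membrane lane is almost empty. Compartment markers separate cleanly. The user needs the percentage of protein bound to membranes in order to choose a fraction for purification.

Reprobe both fractions with an antibody against a distant epitope or C-terminal tag, and calculate the distribution from that reference signal. A serum against an unmodified N-terminal peptide may barely see myristoylated protein, even when the protein is denatured and Gly2 was left out of the peptide. Because myristate favors membrane binding, the apparently empty lane could hold most of the protein, while the soluble band shows an unmodified minority.

To establish what the serum detects, work through these steps.

1. Make standards by expressing the protein with and without N-myristoyltransferase. In eukaryotic cells, a G2A mutant can supply the unmodified standard.
2. Verify the modification by tritiated myristate incorporation or a 210 Da increase in intact mass. The mass spectrum also helps show whether modification is complete.
3. Blot serial dilutions of each standard with both antibodies. A strong reference band paired with a weak serum band points to masking and excludes failed loading or transfer.
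4. If nearby cysteines may carry palmitate, mutate them in both the normal and G2A backgrounds. G2A usually removes both lipids, so these controls help distinguish the effects of each lipid and of the alanine.
5. Using signals in the linear range, divide serum by reference and scale the unmodified standard to one. Call the result r for the fully myristoylated standard and R for each cell fraction.
6. If r is close to one, either antibody measures total protein. If it is close to zero, the serum reports the unmodified form, whose share is (R − r)/(1 − r). This assumes additive signals, so test it on known mixtures.

At equal cell equivalents, the percentage bound is 100 × membrane/(membrane + soluble), using reference signals. An empty lane suggests myristoylation only if the reference finds protein there. Support for masking is limited and its mechanism is untested, so let your standards decide whether it affects this serum.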